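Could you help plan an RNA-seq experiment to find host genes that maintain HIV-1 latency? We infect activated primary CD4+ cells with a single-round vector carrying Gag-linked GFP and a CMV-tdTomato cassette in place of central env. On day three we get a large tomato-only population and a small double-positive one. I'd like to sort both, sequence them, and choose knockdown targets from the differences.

Your gene list depends on why those cells are dark. That cassette interrupts the tat/rev intron and may leave too little Tat and Rev, filling your latent gate with cells silenced by the vector's design. I would proceed in this order.

1. Test the vector, since this effect has not appeared consistently across groups. Transfect it and its parent, then compare gag-normalized spliced tat/rev by RT-qPCR.
2. Rebuild with tdTomato's cassette near the env/nef junction, following the second exons of both genes. This costs Nef. Maintain an internal env deletion, and protect the splice sites, Rev response element, polypurine tract and 3′ LTR. Assay tat and rev separately afterward.
3. Infect with graded doses of each vector. Graph the GFP-positive share of tomato-positive cells against total infection, and compare Deming lines across their common range. Larger inocula reduce apparent latency by themselves.
4. Sort after day five, when slow starters have had time to turn green.
5. Sequence cells carrying the validated vector, remembering that Nef's absence could affect primary cells.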